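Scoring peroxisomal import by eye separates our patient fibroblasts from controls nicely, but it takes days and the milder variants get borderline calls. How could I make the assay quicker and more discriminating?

I'd switch to automated imaging and measure import per cell as a continuous value.

- Grow cells in 96-well imaging plates and stain for catalase, PMP70 and DNA. Catalase has a weak targeting signal, so it reveals mild defects well.
- In CellProfiler, segment peroxisomes on PMP70 and calculate peroxisomal over cytosolic catalase intensity. Permeabilise with Triton, since digitonin leaves peroxisomes closed.
- Image about 300 cells per line in three independent experiments, with healthy and severe controls on every plate. Report the fraction below the control range too, because mild lines are often mosaic.
- Culture a duplicate plate at 40 °C for two to three days, which often exposes mild alleles.

If calls remain borderline, time the import of an inducible GFP-PTS1 reporter, since steady-state staining can hide slow import.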